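A yeast geneticist might assume that prolonged exposure to a polymerase gives the fairest test of whether silenced DNA excludes it. Yet protection that is strong two hours after induction looks feeble under continuous induction, possibly because the enzyme exploits brief openings over generations. More generally, a state that erodes is underestimated by anyone who arrives late.

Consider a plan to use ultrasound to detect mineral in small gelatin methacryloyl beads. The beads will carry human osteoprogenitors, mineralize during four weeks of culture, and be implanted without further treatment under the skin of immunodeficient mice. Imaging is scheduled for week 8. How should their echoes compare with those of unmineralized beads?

Here again, a state established at the outset is presumed to endure. Mineral takes the place of silencing, and weeks in the mouse replace generations in culture, although no common mechanism is implied. If the mineral goes, both kinds of bead may look alike, and ultrasound will be unfairly judged insensitive.

Such an outcome is plausible. On limited CT evidence, these gels without an osteoinductive factor show mineral during weeks 1–3 but resorb it after about week 5. Beads may follow a different timetable, so check a pilot by weekly CT through week 5. Plan the ultrasound for weeks 1–3, or add BMP-2 at implantation if week 8 is essential.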